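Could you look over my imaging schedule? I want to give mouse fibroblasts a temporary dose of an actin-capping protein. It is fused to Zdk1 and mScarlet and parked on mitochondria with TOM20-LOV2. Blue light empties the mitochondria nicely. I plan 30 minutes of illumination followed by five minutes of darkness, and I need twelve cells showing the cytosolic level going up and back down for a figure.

The downward half of your figure is at risk. Unmodified TOM20-LOV2 is prone to clumping and may take cargo back poorly, although LOV2 itself resets within tens of seconds.

1. Try the full exposure on a few cells first. This problem is known from GEF-H1 in one human line, and your protein may behave differently. Complete return means you can keep the construct.

2. If return is poor, rebuild the anchor in the order TOM20, coiled-coil linker, moxBFP, coiled-coil linker, LOV2. Photograph moxBFP last, since exciting it triggers release.

3. Record at least 24 cells. After long illumination, about half may fail even with the rebuilt anchor.

4. Use the dimmest effective light, step it down over ten minutes, and extend darkness to a good half hour.

5. Track the minimum epifluorescence away from nuclei and crowded mitochondria. After bleach correction, calculate (lit − final)/(lit − baseline) for each cell.

6. Show cells that score near one and visibly reload their mitochondria, and state in the legend how many did not.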